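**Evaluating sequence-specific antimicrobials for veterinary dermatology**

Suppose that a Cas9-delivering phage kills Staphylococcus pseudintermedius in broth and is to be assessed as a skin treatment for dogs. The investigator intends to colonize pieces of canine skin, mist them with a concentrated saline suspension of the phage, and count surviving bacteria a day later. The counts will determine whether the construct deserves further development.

Apply the phage in hydrogel with a swab, and compare 24-hour counts with those for non-targeting phage in identical gel. Activity in broth does not guarantee activity on skin. Against S. aureus on mice, a Cas9 phage sprayed in plain liquid produces no detectable reduction even at 500 particles per bacterium, although that dose works in swabbed gel. Drying probably suppresses the bacteria's expression of the payload. Whether canine skin and this species behave alike is unknown, but saline cannot be presumed adequate. Try gel before increasing the dose or rebuilding the construct.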